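Why would a peptide that dissolves readily become insoluble once a dye is attached? Nobody knows, but it happens in binding assays, even with the dye well away from the binding motif. The solution there is to label another peptide that binds the same site. More generally, a sensible-looking attachment needn't be harmless.

Keep that in mind for your project.

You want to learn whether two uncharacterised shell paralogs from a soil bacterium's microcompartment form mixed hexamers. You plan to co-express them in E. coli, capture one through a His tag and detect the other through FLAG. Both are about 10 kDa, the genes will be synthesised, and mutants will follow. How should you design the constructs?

You too must alter molecules in order to observe them, and an alteration can ruin the behaviour being sought. Your subunits stand where the peptide did, and your tags where the dye did, though the mechanisms may differ. I suspect that a poor design could make real partners seem incompatible.

You have no substitute binder, but you can vary position. In Synechocystis, CcmK4 appears to be proteolysed when C-terminally tagged, and same-end tags weaken its signal with CcmK3. N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 works well, but isn't a universal rule.

So co-express all four position combinations, keeping even subunits that are insoluble alone. Include His- and FLAG-tagged bait together as your positive control. Build mutants only after choosing the arrangement with plentiful, intact bait and the strongest partner band.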